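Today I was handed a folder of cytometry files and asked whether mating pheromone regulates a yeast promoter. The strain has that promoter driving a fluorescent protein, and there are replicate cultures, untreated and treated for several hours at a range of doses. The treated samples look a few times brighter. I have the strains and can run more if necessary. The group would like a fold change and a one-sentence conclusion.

If I simply divided treated by untreated, I could credit this promoter with something that happens to constitutive ones too. Pheromone can leave sensitized cells with three or four times as much reporter regardless of promoter. I don't know the figure for our strain, so I have to measure it.

Would the dose trend help me? No, the general increase follows dose as well. It also requires Ste12 and survives loss of FAR1, so those mutants can't decide it.

I need the same reporter under two constitutive promoters, at the same locus and in the same background, treated alongside the test strain and a nonfluorescent one. I'll keep shmoos in the gate, subtract each treatment's autofluorescence, divide by linear side scatter, and only then take fold changes. I'll trust that correction if the controls settle near one. I'll also divide my raw ratio by theirs, keeping both uncertainties.

The group will get raw and corrected numbers. If the latter sit near one, my sentence is that I detected no specific regulation. Otherwise, I'll check the mRNA.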